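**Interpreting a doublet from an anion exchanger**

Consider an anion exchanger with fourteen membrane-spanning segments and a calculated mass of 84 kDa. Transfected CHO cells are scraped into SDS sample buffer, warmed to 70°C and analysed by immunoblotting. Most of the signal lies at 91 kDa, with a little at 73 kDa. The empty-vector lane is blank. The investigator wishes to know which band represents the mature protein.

Most people would first pick the band just above the calculated mass. Yet glycosylated multipass monomers can migrate below prediction, while SDS extraction with heating, even at 65°C, can convert most molecules into a discrete aggregate running roughly 25% higher.

Before assigning either band, extract membranes overnight at 4°C in 1% dodecyl maltoside, clarify, and denature in reducing SDS buffer overnight at room temperature. Run both preparations together. An upper band that gains at the lower band's expense under harsh treatment is probably aggregated. One that stays unchanged may be genuinely modified.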